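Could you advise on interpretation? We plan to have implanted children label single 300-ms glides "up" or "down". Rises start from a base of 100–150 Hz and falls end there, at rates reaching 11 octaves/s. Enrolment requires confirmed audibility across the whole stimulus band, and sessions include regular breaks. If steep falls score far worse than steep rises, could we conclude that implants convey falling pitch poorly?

Most people would ask whether parts of the sweeps are inaudible, but your enrolment rule covers that. My concern is that making the stimulus stronger also changes another of its qualities. Whenever a score responds to such a side quality, the cases richest in it stand out for the wrong reason. Software that locates a small image within a tissue slide can fail this way: a patch containing both glass and tissue can earn a higher matching score than the true position, because the score rewards that contrast too.

Your side quality is overall pitch height. The steepest falls begin more than three octaves above the base, and listeners tend to call high sounds "up". That helps steep rises and hurts steep falls, so your result could appear even if the implant conveyed both equally well.

Roving makes height uninformative, but children go on using it. Look for rises improving and falls worsening as the base increases. To test sensitivity itself, use odd-one-out: present a reference of random direction, followed by its duplicate and its reverse in either order, all covering identical frequencies. This holds the rove's effect to about five percentage points or less. Keep your steep rates, since these children's thresholds average near 2.5 octaves/s, fit the directions separately with generous lapse limits, and report the rate at d′ = 0.77.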